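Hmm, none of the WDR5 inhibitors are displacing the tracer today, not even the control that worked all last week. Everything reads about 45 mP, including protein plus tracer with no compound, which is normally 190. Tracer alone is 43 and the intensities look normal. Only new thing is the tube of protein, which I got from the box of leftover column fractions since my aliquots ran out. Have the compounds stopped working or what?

Your compounds are probably fine, and the new protein is the likely culprit. Protein plus tracer reads the same as free tracer, so nothing is bound and there is nothing to displace. That tube probably holds little or no WDR5, perhaps because it came from the edge of the peak or a different peak altogether.

Check its label against the chromatogram, measure A280 against the matching buffer, and run a gel. WDR5 should be around 35 to 37 kDa, plus any tag. Meanwhile, titrate the fraction into your usual tracer concentration in twofold steps, starting as high as you can, with any dregs of an old aliquot as a positive control.

If polarization climbs towards 190 mP only at higher concentrations, the fraction is dilute or partly active, so concentrate it or use more. If there is a strong band but no binding, it may have deteriorated in storage, or column buffer such as high salt may be interfering. Spin it, desalt into assay buffer and retry. If there is no band, find the peak fractions or make a fresh prep. I would only suspect the tracer if known good protein also fails.

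Once binding is back, choose a protein concentration giving 50 to 80 percent of the maximum shift, confirm your control IC50, and freeze single-use aliquots.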